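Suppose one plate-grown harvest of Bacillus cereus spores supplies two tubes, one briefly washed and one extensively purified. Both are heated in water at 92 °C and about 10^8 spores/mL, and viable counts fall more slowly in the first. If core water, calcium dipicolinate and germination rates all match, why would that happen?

**What explains the slower death?**
Crude spores outlast purified ones under these conditions, but nobody knows why. Debris or soluble protein might protect them, or handling might alter the spores themselves.

**Shouldn't the matching measurements guarantee matching kill times?**
No. Purification lowers heat resistance without detectably shifting any of those three properties.

**What should the experimenter do?**
Write down the cleanup and use it every time. Before letting a hold time or conclusion rest on a kill time from another purity, compare survival curves for both preparations side by side.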